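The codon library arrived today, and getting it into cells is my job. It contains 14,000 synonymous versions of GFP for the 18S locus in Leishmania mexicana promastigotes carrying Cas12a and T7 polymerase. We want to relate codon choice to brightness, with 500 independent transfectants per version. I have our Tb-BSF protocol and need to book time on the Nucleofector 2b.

Every lineage in the pool starts with one integration, so I need seven million events. Routine Tb-BSF pulses give only thousands, even with Cas12a. Cutting plus the Lonza Basic Parasite Nucleofector kit should be roughly 20-fold more efficient, near 1%.

I'll plan seven kit cuvettes, each holding 10⁸ cells in 100 µL of kit reagent, plus 10 µg each of linearized donor and 18S crRNA template in 20 µL. Each gets one X-001 pulse. Since the evidence is thin, I'll check a pilot by limiting dilution before committing.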